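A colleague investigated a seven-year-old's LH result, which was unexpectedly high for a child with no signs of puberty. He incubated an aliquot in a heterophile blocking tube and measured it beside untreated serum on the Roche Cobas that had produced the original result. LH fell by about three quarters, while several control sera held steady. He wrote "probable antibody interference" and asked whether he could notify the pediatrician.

He should notify the pediatrician and keep his interpretation. Blocking tubes can mislead on the Beckman Access/DxI LH assay, where some sera show large false increases, probably through a reaction between the blocker's mouse antibodies and the assay's anti-mouse particles. His measurements were all made on a Cobas, whose LH results are ordinarily little affected by this treatment. That concern therefore does not apply, and his stable controls support the usual reading.

He can finish the workup in the normal way. He should calculate the percentage change as 100 × (treated − untreated)/untreated and compare its size with 2.8 times the assay's coefficient of variation at that concentration. With imprecision of a few percent, a fall of three quarters is far beyond analytical noise.

The report should state that the original LH is unreliable and was probably raised by interfering antibodies. Because blocking may be incomplete, he should obtain a measurement by another method if an exact concentration is needed. A note in the child's record will alert staff interpreting future immunoassays.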